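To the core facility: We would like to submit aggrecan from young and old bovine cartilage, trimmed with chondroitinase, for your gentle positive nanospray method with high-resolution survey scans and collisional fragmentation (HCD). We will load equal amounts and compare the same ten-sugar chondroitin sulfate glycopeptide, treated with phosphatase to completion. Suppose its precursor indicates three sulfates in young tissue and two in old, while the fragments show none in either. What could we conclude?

Phosphate posing as sulfate is the familiar worry, but your complete phosphatase treatment removes it.

The disagreement would be between readings taken on either side of a destructive step. When a labile group is absent afterwards, it is tempting to distrust the earlier reading too. However, breaking an ion probably heats it much more than gently forming it does, so the earlier reading can be sound when the later one retains nothing.

In your case HCD would push both ages towards zero. Trusting the fragments would erase a difference, and dismissing the precursors as equally stripped would throw away your evidence for it.

You could reasonably conclude that the glycopeptide you detect in old tissue carries one sulfate fewer, though you couldn't say from which position. Sulfate loss is extensive during HCD but appears limited in our kind of source, so we would use one positive run per sample, taking peptide identity from fragments and the total from precursor mass. After subtracting the peptide, three sulfates should leave 1991.3743 Da and two should leave 1911.4175 Da, with each precursor matching within 10 ppm.

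Support for this comes from one setup, so we will also overlay the two precursor chromatograms. A two-sulfate peak with its own retention time supports a real glycoform. If it exactly shadows the three-sulfate peak, we will soften the source and repeat before you claim a difference.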